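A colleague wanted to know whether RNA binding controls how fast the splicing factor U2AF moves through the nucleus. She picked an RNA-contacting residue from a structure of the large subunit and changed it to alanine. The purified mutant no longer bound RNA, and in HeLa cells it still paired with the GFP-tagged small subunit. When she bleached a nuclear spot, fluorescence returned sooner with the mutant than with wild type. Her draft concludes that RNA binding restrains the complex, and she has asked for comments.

Test whether the mutant still binds its protein partners before keeping that conclusion. Affinity-purify both forms of U2AF from cells, blot for endogenous partners such as SF1 and SF3B1, and divide each signal by the amount of complex recovered. Compare these ratios across replicates, including RNase-treated samples to distinguish protein contacts from RNA bridges.

Her pairing test cannot settle this, because a complex can assemble perfectly and still lose an outside contact. Mobility largely reflects contacts with slow partners, whereas even tripling a complex's mass slows free diffusion only about 1.4-fold. A substitution that also loosened U2AF's hold on spliceosomal proteins would speed recovery, and RNA binding would wrongly get the credit.

If a protein contact is weakened, she should choose a substitution that preserves it. An independent mutant is worthwhile anyway, but it needs its own RNA-binding and splicing tests, since normal recovery from a mutant that still works says nothing. If two verified mutants disagree, she should suspect an additional defect in the one whose mobility changed.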